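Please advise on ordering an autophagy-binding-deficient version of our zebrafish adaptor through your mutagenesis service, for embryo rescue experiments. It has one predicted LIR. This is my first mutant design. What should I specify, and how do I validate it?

Order a double alanine substitution at the first and fourth positions of the LIR core, which are the aromatic and hydrophobic residues that dock into ATG8 proteins. First check that the motif is conserved and lies in a predicted disordered region, since buried matches are often false and mutating them can disrupt folding. Two alanines often suffice but can leave some ATG8s bound, so also order a short deletion. Try one residue before the aromatic through eight after it, sparing folded domains and localisation signals.

1. Supply your plasmid, its sequence, the isoform accession and the residue numbers, counted from the untagged zebrafish protein.
2. Request matched wild-type and mutant constructs in an mRNA vector such as pCS2+, with identical tags away from the motif and whole-plasmid sequencing.
3. Test binding before starting rescues, using GST pull-downs from transfected cell lysate with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 or their zebrafish counterparts, and GST alone as the control. The mutant should approach background for every ATG8 that wild type binds. Prefer the double alanine if it passes, since deletions can damage other functions. Check an unrelated partner too, if one is known.
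4. Inject capped mRNA at the one-cell stage, trying roughly 25 to 200 pg of wild type. Compare the mutant at the lowest dose that rescues, because excess protein can hide a defect.
5. Confirm similar protein levels by immunoblotting, and score at least three clutches blind, including control-injected siblings.

If binding persists in both mutants, map it with truncations before ordering more. If your phenotype appears after about two to three days, plan on Tol2 transgenesis because injected mRNA fades.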